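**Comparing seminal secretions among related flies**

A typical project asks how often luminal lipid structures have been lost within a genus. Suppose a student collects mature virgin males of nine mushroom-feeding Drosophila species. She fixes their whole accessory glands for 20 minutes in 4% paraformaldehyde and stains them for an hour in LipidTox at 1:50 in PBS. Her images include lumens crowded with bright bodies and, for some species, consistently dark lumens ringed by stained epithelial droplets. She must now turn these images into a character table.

Every dark lumen in this collection lies behind an intact wall. A fixed gland can exclude dye in one species while close relatives stain well, creating the appearance of an evolutionary loss. Additional males reproduce the barrier, positive species validate only reagents and imaging, and epithelial droplets do not show that dye crossed the wall. The frequency and nature of this barrier are poorly known, so each faint or negative species needs its own test.

1. Accept clear positives, and provisionally mark all others unknown.
2. Examine the unresolved lumens by bright-field and differential interference contrast (DIC) microscopy, including living glands if possible. Crowded, unstained globules suggest poor access, although DIC cannot identify them as lipid.
3. Perform the decisive test by puncturing or cutting the epithelium of further glands and staining again, so that dye touches the secretion. Verify in transmitted light that the contents remain, because an emptied gland is also dark, and image close to the opening. Puncture a positive species in parallel to confirm that the structures withstand handling. Do not substitute detergents or solvents, which can extract lipid.
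4. Repeat with LysoTracker Deep Red at 1:100 for an hour. This chemically different dye labels the structures and checks for a failure peculiar to LipidTox, but it is not lipid-specific.
5. Assign the final states. Use **present** when luminal structures stain for neutral lipid in intact or opened glands. Signal that appears only after opening points to restricted access. Use **absent** when exposed contents are negative with both dyes and DIC shows nothing resembling the structures of positive species. Retain **unknown** when only intact glands were tested or the methods conflict, and infer no loss from it.
6. Report the intact, opened, DIC and second-dye findings for every initially negative species.

Word an absence as "no detectable neutral lipid structures," and describe other luminal material separately. Even a confirmed negative does not rule out polar or finely dispersed lipid.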